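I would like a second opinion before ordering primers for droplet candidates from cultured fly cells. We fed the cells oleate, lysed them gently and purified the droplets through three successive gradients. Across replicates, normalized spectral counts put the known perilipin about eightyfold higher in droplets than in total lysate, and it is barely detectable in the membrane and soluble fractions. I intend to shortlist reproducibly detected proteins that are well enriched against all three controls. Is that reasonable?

Your perilipin is strongly enriched and nearly absent from the membrane and soluble fractions, which shows that the ratios distinguish droplet proteins here. Enrichment becomes misleading in crude, harshly disrupted preparations, where contamination and possibly shed coat can leave a genuine, abundant protein with flat ratios. Abundance must then qualify candidates on its own. Your marker shows no such problem, so go ahead with the enrichment shortlist. Compare against each control separately, be cautious about ratios built on very few spectra, and confirm the tagged proteins with a neutral lipid dye.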